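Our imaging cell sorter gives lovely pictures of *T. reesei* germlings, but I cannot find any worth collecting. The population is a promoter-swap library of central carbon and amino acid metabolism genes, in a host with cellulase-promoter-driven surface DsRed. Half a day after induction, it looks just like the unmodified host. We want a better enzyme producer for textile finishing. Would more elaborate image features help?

Better image analysis cannot find a difference that has yet to develop. Metabolic supply probably matters most once enzyme output is high, days into induction. Give pregrown library and host roughly three days on 2% cellulose, then remove the walls enzymatically so that the mature cells can pass through your instrument. The protoplasts still glow enough for selection. Filter them and sort gently in 1 M sorbitol, taking those that outshine identically treated host cells. Support for this is modest, and some bright clones will disappoint, so measure each one's secreted activity.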